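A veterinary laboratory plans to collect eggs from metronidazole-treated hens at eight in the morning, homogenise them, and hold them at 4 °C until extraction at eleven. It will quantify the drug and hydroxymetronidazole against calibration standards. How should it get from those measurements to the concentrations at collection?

An assay sees what survives until extraction, so for each compound:

measured concentration = concentration at collection × fraction surviving storage.

After a month at 4 °C, that fraction in egg homogenate is typically below one half for metronidazole and near one quarter for its metabolite. Samples that must wait weeks therefore need prompt freezing at −20 °C and analysis within a month.

Here the wait is three hours, which leaves little time for any loss. The fraction is effectively one, and the two concentrations are equal. Chill, extract and report the calibrated results as planned.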